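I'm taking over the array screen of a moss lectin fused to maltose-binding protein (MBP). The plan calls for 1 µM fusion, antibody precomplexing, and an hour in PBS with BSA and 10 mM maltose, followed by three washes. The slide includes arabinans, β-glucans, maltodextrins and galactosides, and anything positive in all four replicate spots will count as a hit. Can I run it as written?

The maltose is evidently there to keep the tag busy. With a Kd near 1 µM, it is present at about 10,000 times that value. But this arithmetic describes a site with only one ligand on offer. Whenever a surface presents tighter-binding rivals, the competitor has to beat them too, and proteins tied together probably get an extra advantage by rebinding before the whole complex drifts away.

My rivals are the printed maltodextrins, and the antibodies do the tying. Any leftover tag binding would recur in all four spots, pass our hit rule and go into the report as a moss lectin that prefers longer α-glucans.

So the plan needs changing, because 10 mM maltose can leave MBP on maltotriose and longer chains. I'll replace it with 10 mM maltotriose, about a sixfold stronger competitor, and preincubate for 15 minutes. Each wash will get 1 mM maltotriose. That amount hasn't been optimised, so I'll raise it or reduce the protein if tag signals linger.

I'll also run 1 µM MBP alone, with and without maltotriose, after confirming that our antibody recognises ligand-bound MBP. Blank maltodextrins won't exclude real α-glucan binding, which the competitor might also inhibit. A hit must now be positive in all four spots and negative in the blocked tag control.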